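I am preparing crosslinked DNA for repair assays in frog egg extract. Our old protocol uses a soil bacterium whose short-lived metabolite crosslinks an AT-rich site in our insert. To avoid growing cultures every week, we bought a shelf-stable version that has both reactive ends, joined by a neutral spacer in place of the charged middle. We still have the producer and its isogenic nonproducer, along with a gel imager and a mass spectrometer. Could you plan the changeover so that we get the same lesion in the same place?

First find out whether the new reagent still prefers your site. The charged middle may both favor the electronegative AT-rich minor groove and clash with guanine amino groups elsewhere. Removing it would weaken your site while opening others, and those changes need not stop at a tie. Despite having both reactive ends, the reagent could barely crosslink your target and react well at GC-centered sites. Simply raising the dose could then put lesions in the wrong places.

1. Order matched short duplexes with one candidate site each, because overlapping sites inflate yield. Include your current site and GC substitutions at central, reacting and flanking positions. Make both single and double substitutions, since one may be tolerated where two are not.
2. Expose the whole panel to the purchased reagent, the producer and the nonproducer control. Match pH and buffer where possible. Do not make your current site the reagent's only positive control.
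3. Find each agent's best substrate and choose an exposure that leaves it short of saturation. Use that exposure across the panel.
4. Run denaturing gels and calculate crosslinked intensity divided by crosslinked plus uncrosslinked intensity. Rank the duplexes within each agent, since their effective doses differ.
5. Locate the reacting bases by heat depurination, piperidine cleavage and mass spectrometry of the fragments. Include samples without a crosslink band, which may carry adducts on one strand.
6. Compare the intact crosslinked duplex's added mass with that expected for the lesion. Agreement cannot exclude an isomer.

Treat the reagents as interchangeable only if rankings and reacting bases agree, including at sites the metabolite rejects. Otherwise, keep the culture protocol for this insert. The evidence for reversal is narrow, and pH or the analog's chemical form may contribute, so let your own panel decide.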